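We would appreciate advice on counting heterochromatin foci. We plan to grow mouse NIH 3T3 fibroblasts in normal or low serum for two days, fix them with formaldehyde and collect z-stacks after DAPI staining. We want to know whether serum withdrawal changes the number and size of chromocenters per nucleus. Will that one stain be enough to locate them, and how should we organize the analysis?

Yes, DAPI is enough. The case in which it gives the wrong impression of heterochromatin involves conjugating Tetrahymena, whose Pdd1p bodies are dim at 14–16 hours while still holding DNA. You are working with mouse chromocenters, whose compact, AT-rich satellite DNA is well established to be DAPI-bright. You have no need for an anti-DNA antibody.

Fix and stain both groups together, and acquire stacks that span whole nuclei, using identical settings that avoid saturating the foci. Exclude mitotic cells and overlapping nuclei. Segment each remaining nucleus in three dimensions, then identify chromocenters as objects brighter than the surrounding nucleoplasm. Choose one thresholding rule and one minimum object size, and apply them with the treatment labels hidden.

Record the number of chromocenters, their individual volumes and the nuclear volume. Repeat with independently grown cultures, and treat those cultures as your replicates when comparing serum conditions. Go ahead with the single stain, and count the bright foci as chromocenters.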